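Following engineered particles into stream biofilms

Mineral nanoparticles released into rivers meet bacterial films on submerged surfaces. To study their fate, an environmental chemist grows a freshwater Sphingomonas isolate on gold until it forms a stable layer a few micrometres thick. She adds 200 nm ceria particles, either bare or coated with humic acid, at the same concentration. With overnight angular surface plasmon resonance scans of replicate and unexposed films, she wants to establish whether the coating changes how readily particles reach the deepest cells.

The most useful early measurement is the reflectivity at the bottom of the resonance dip. The plasmon probes only 300–400 nm above the gold, and particles entering that zone scatter or absorb light, making the dip shallower. The resonance angle is ambiguous because particles raise it while loosening of the film lowers it. It can decline for around eight hours whether or not particles enter.

Fit each dip locally for its minimum reflectivity R and angle θ, without normalising individual scans. Calculate ΔR = R(t) − R(t₀), where t₀ is the injection time, and subtract the corresponding change in unexposed films. Compare the size and speed of any sustained rise against replicate variation. Where possible, continue for 24–48 hours, since θ eventually exceeding baseline supports accumulation at the base. The waveguide feature near the total internal reflection edge is a poor substitute, as it can be faint and fade away during exposure.

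This approach rests on narrow evidence, and timings may differ between organisms. Restructuring can also raise R, so verify particle depth by confocal microscopy. For small or weakly scattering particles, a flat ΔR cannot exclude entry.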